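Eight weeks at 4 °C prepares winter wheat seedlings for a greenhouse test against bunt, a fungal disease. It probably also weakens some of their defences, for lines that stay healthy outdoors can fail indoors, and useful resistance genes get rejected.

Heartworm testing has a comparable problem. Larvae reared in culture are stilled by drug concentrations that leave host-reared larvae swimming, probably because the cultured worms are physically poor specimens. In each case, artificial conditions overstate how readily an organism succumbs.

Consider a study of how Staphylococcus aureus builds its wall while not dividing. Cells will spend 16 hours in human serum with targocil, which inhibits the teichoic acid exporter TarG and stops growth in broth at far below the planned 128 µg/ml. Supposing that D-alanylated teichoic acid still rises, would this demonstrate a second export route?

The argument treats a response established in culture as guaranteed elsewhere, although organisms frequently resist better in realistic surroundings. Broth stands where the greenhouse and the culture dish stood. If inhibition in serum is incomplete, the ordinary exporter could account for the rise, and the investigator would be proposing a pathway needlessly.

Elevated polymer is in fact the expected outcome with targocil here. Its cause is unknown, and it establishes no new route. By contrast, inhibiting the first enzyme, TarO, prevents the rise. The study should therefore add separate cultures with tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml. Measure polymer and D-alanine in each, and calculate (inhibitor − broth)/(serum − broth). Call a treatment a successful block only when these fractions are close to zero.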